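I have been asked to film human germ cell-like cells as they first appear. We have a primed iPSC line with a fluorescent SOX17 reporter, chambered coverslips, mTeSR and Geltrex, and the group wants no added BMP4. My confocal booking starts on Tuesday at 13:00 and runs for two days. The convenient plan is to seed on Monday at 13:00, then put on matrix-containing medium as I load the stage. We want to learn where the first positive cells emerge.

I cannot let the booking decide when the matrix goes on. By Tuesday the cells would have spent 24 hours uncovered, and I would film epiblast-like or amniotic cysts that contain no germ cell-like cells. To get amnion-like cells inducing their neighbours, I need the overlay on Monday afternoon.

I will coat the chambers with 1% Geltrex for an hour at 37°C and seed 30,000 cells/cm² with 10 µM Y-27632. At 15:00 I will gently swap in mTeSR with 4% Geltrex, prepared cold. That mixture must also carry 10 µM Y-27632, as the cells will only just have attached. Tuesday's loading then coincides with inhibitor withdrawal, and I must renew the overlay on the stage on Wednesday.

SOX17 should appear around hour 36, or 01:00 on Wednesday. Endoderm would light up too, so I will finish by staining for TFAP2C, SOX17 and NANOG.

The two-hour figure is approximate, and why timing matters is unresolved. Beforehand, I should try this reporter line with overlays at 2, 12 and 24 hours and compare day 3 counts.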